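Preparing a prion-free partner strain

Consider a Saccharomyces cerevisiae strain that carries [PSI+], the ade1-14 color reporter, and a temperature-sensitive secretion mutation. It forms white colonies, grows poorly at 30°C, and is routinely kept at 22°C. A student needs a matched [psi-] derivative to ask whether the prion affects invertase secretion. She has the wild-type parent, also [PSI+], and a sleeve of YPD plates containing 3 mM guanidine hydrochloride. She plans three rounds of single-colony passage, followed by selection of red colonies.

The student must first establish a dose at her own growth temperature. Although 3 mM guanidine scarcely affects wild type at 30°C, it can delay or abolish colony formation at 22°C. Since prions are lost as cells divide, a week of arrest contributes nothing to curing.

Her mutation rules out the easiest solution, working at 30°C, so she should set an incubator to the warmest temperature the strain tolerates. There she spots serial dilutions of mutant and parent on 0, 0.5, 1, 2 and 3 mM guanidine. Dilutions are essential because a heavy streak can conceal inhibition. She also grows the parent on the same batch at 30°C to check the plates.

She records colony diameters on the same day for all doses, then incubates further to see whether missing colonies are merely late. For each dose, she calculates:

Relative plating efficiency = (colonies with drug × dilution factor) / (colonies without drug × dilution factor)

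Each count takes its own dilution factor, and plated volumes must be equal. Her working dose is the highest that reliably produces isolated colonies.

A tolerated dose may inhibit Hsp104 only partly. She therefore passages the reporter strain through single colonies at that dose, replates without drug, and compares the red fraction with that of an untreated lineage. If no concentration permits both growth and curing, she can transiently express dominant-negative Hsp104 or, for [PSI+], transiently overexpress Hsp104.

Poor growth along the way needs cautious interpretation. The mutant is unusually sensitive only if its ratio of treated to untreated growth falls below the parent's, at the same temperature and a dose the parent tolerates. Implicating Hsp104 further requires that its deletion reproduce the defect without drug.

These precautions rest on qualitative observations in a few strains. The mechanism is unproven and no threshold temperature is established, which is why her own pilot must decide.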